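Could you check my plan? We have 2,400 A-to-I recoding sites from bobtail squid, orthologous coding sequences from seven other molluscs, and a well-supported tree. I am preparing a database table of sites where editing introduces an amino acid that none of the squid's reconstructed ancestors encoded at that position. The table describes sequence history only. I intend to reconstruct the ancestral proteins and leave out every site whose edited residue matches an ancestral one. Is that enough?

Yes, go ahead with that filter. Dropping restorative sites causes trouble when it is meant to separate compensatory editing from useful editing. An ancestral G shows only that G was once tolerated, which both explanations predict, so that question requires keeping every site and testing substitutions to G. Your table describes sequence history only, and ancestry answers that directly.

1. Align the orthologues by codon and mask unreliable regions.
2. Reconstruct the amino acid at each node leading to your squid, retaining its probability.
3. Translate each edited codon and exclude the site if the product matches any of those ancestors.
4. Mark uncertain reconstructions as unresolved.
5. Repeat with individual species left out, and flag entries that change.

Label the retained residues as "not encoded in reconstructed ancestors," since those ancestors may have produced them by editing. Labs have reached mixed conclusions about whether conserved cephalopod recoding is adaptive, so check any later claim of benefit across species sets and rules for calling ancestral editing. The present table needs no substitution test.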